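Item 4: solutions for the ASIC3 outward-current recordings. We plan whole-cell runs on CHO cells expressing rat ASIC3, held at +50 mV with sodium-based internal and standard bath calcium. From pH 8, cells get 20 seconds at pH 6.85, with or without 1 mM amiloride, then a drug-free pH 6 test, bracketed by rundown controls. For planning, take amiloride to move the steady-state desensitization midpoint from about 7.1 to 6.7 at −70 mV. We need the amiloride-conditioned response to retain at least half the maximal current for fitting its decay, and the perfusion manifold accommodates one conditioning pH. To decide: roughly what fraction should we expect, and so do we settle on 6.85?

Your 6.7 midpoint belongs to a cell at −70 mV, whereas this cell spends its twenty seconds of conditioning at +50 mV. Desensitization curves for ASIC3 are steep, so take an illustrative Hill coefficient of five. If the shift carried over, pH 6.85 would leave about 85% available with amiloride and 5% without.

But amiloride is mostly positively charged at that pH. Negative voltage draws it into the pore, while positive voltage and outward sodium flow oppose its staying there. If it protects against desensitization by occupying the pore, protection weakens just when you need it. Amiloride can also act at extracellular sites, so some shift may survive, but the planning figure cannot tell us how much.

To retain half the current at 6.85, you need at least 0.25 of the original 0.4 unit shift. If half survives, the midpoint is 6.9 and about 36% remains available. If none survives, you get about 5%. A millimolar dose may partly offset weaker binding, but it does not guarantee that margin.

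Then comes the pH 6 test. Washing out amiloride relieves block, but channels that have already desensitized will not recover in acid, so the lost current stays lost. Your bracketing controls account for rundown without restoring any signal. Internal sodium should support outward current, and unchanged bath calcium gives no reason to expect a compensating shift. Conditioning at −70 mV could preserve protection, but would change the experiment from one performed at positive voltage.

With only one conditioning pH, it makes sense to choose one that does not depend on protection surviving. At 7.15, the same curve gives about 64% with no shift and about 95% with half the shift, assuming the drug-free midpoint stays near 7.1. You sacrifice some contrast between conditions, but your stated requirement is a current large enough to fit.

I would budget for less than half at 6.85, possibly only 5 to 10%, and make the conditioning solutions at pH 7.15.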